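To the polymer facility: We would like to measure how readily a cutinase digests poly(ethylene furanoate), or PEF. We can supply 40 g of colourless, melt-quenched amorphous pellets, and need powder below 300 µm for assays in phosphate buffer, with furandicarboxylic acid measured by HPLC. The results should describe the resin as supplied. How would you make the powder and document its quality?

Your result has to describe the pellets, yet it will be measured on something that has been through a mill. Mechanical preparation can change a solid's internal state along with its size, and a quality test will only catch the changes to which it responds.

In PET, a close relative of your polymer, grinding can convert the easily digested mobile amorphous fraction into a resistant rigid amorphous fraction, probably through frictional heat, while crystallinity hardly moves. For PEF this is only a suspicion. If it holds, a powder certified as amorphous would make your resin look less degradable than it is.

We would therefore pre-freeze the pellets in liquid nitrogen, mill them cold, and keep some unground. After drying both at room temperature, we would run triplicate 5–10 mg samples by differential scanning calorimetry at 10 °C/min, with heat capacity calibrated. Only the first heating counts, since melting erases the processing history.

Besides crystallinity, we would measure the height of the heat-capacity step at the glass transition, which comes from mobile material alone. Dividing by the step for fully amorphous PEF gives the mobile fraction, and whatever is neither mobile nor crystalline is rigid. PET's reference values won't serve here. We would release the powder only if all three fractions match your pellets within measurement uncertainty.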